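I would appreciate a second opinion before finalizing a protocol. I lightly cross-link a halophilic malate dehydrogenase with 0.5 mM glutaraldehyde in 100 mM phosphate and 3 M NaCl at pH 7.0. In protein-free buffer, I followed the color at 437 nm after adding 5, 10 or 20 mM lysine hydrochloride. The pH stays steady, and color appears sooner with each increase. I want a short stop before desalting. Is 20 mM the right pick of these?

Yes, use 20 mM. More lysine hydrochloride can become counterproductive when it substantially raises the salt concentration, as happens when a couple of hundred millimolar goes into dilute buffer. Your buffer already contains 3 M NaCl. The largest dose changes chloride by less than one percent, so all three mixtures have practically the same salt content. The ordinary interpretation holds: more amine is giving a faster reaction, and a separate control with matching NaCl would tell you nothing useful.

Keep the stock at pH 7.0, add it to 20 mM at the end of cross-linking, and mix immediately. That supplies forty lysine molecules per glutaraldehyde. Use your existing 20 mM trace to choose a waiting time the enzyme tolerates, and keep that time and the temperature the same for every batch. Then exchange the protein into fresh buffer in which it is stable.

Allow for a little further cross-linking during the wait. Since color reports aldehyde capture indirectly, measure residual aldehyde in the recovered protein if your next step is sensitive to it.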